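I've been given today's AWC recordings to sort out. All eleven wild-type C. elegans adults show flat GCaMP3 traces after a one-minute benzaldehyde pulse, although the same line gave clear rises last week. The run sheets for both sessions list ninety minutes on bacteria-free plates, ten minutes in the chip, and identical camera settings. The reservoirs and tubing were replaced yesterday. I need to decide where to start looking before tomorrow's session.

My first question with a flat AWC average is whether the worms had just left food, because that can remove the wild-type response to a brief pulse entirely. These had been off food for a hundred minutes, exactly as in the session that worked. Recent feeding doesn't explain the change, so I'll do ordinary equipment troubleshooting.

The new tubing comes first. I'll trace each line to its reservoir, clear any bubbles, and run dye to see whether the odor stream reaches the nose and leaves on cue. Next I'll make fresh benzaldehyde solution and confirm that the valve times match the frames being analyzed. Then I'll check focus and the region drawn around the cell.

Reports on the feeding effect are mixed between labs, so I'll rely on the interval that has worked here and verify it again after any repair. That means at least ten worms on our usual schedule, with (F − F₀)/F₀ calculated from a fixed baseline. If their removal peaks clearly exceed buffer-only switches, we can resume.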